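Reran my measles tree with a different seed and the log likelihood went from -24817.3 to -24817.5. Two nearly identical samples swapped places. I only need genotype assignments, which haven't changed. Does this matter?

No, it doesn't matter, and you can use your genotype assignments as they are. Tree searches involve random choices, so different seeds often finish on slightly different trees that fit about equally well. A log likelihood difference of 0.2 is negligible here.

The two samples swapped because nearly identical sequences carry too little information to settle their branching order. Genotype depends on which WHO reference strain each sample groups with, and shuffling within that group doesn't affect it.

Keep the first tree, since it scored marginally better, and note the seed and software version so you can reproduce it. There's no need for another run.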